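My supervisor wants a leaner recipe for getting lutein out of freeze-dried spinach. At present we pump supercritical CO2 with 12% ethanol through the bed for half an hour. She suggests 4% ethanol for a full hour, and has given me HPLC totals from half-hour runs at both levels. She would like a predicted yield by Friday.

First I must get the 4% condition's own curve, by collecting fractions for at least an hour. I'll do likewise at 12%, plot cumulative lutein per gram against solvent per gram, and estimate two independent plateaus. Borrowing the 12% plateau could promise lutein that the leaner fluid won't deliver. Should the 4% curve level out early, the extra half hour buys perhaps a tenth more. Should it keep climbing, it may approach our present yield, and I'll read the gain from the later fractions. The literature shows both behaviors, so only measuring this spinach will tell me.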